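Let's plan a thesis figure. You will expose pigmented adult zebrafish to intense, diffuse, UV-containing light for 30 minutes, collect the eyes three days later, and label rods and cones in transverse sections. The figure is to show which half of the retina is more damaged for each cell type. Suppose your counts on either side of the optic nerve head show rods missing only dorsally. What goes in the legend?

Those counts support only "dorsal to the nerve," because the nerve sits in the ventral half. In this preparation, the central rod lesion actually runs about three times farther ventrally than dorsally from the retina's midpoint. Your legend could get the halves backwards.

So trace the arc from margin to margin and split it at half its length. Mark each subtype's lesion separately, taking at least 50% loss of rhodopsin in situ signal for rods. Measure from the midpoint to each border, and plot those distances as percentages of the half arc.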